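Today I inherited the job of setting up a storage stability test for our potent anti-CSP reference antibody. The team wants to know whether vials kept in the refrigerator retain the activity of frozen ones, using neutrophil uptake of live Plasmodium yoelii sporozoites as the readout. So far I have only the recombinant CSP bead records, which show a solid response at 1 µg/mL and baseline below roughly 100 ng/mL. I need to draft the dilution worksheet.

If I copy the bead doses, a badly degraded vial might pass. Beads can understate potency so much that a few ng/mL suffices on live sporozoites, leaving a large excess at 1 µg/mL to hide any loss.

I'll take both stocks through six fivefold dilution points beginning at 125 ng/mL, with identical volumes and parasite numbers, and look for a shift between curves. That window isn't well established, so I'll try the frozen stock first against antibody-free wells. Flat, high uptake sends me lower, while a curve still rising at the top sends me higher, with a viability check.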